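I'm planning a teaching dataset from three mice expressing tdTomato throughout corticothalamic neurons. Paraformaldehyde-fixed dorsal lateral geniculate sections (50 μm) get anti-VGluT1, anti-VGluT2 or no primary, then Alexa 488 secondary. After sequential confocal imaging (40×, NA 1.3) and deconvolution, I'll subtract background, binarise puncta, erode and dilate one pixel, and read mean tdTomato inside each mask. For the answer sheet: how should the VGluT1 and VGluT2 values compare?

Corticothalamic terminals use VGluT1, whereas VGluT2 in this nucleus mainly marks retinal terminals, which lack tdTomato here. Could crowding produce the overlap by chance? Neighbouring red axons will contribute some signal to both sets of masks, but VGluT1 masks are centred on the tdTomato-filled boutons themselves, and these optics can largely separate the big retinal boutons from their surroundings. Chance overlap therefore lifts the baseline without changing the ranking. Sections without primary antibody should yield almost no puncta.

Mean tdTomato should be clearly higher inside VGluT1 masks than inside VGluT2 masks in all three mice, with VGluT2 values low but above zero.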